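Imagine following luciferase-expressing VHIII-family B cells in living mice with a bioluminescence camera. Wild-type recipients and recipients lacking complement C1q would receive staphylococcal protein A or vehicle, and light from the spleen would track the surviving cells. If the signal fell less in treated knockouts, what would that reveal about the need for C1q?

If light is proportional to survivors, depletion is D = 1 − (treated signal / mean matched vehicle signal). Protein A needs IgG, so D is a function of the antibody pool, G, and possibly C1q. The observed gap is thus D(C1q present, wild-type G) − D(C1q absent, knockout G), in which both inputs can vary. Indeed, adding human polyclonal IgG alone restores normal depletion in C1q-deficient mice.

Hence, compare serum IgG amounts and subclasses. If they match, test C1q by add-back. Otherwise, give both genotypes identical human polyclonal IgG. If the gap vanishes, infer dispensability for that G only.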